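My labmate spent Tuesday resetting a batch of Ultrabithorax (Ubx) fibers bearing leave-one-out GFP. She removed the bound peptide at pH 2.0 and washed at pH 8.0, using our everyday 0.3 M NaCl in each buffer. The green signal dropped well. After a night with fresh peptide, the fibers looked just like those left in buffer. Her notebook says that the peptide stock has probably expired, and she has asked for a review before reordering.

The peptide may be fine, because this preparation would be expected to fail even with a new stock. Ubx is positively charged, while the rim of the vacated GFP pocket turns negative on leaving the acid. They most likely bind each other and obstruct the site. Neither 0.3 nor 0.5 M NaCl weakens that contact enough.

She should start again with loaded fibers, adding 1.25 M NaCl to a 100 mM glycine-HCl strip at pH 2.0 and also to three washes of 100 mM sodium phosphate at pH 8.0. Salt belongs in both stages so that GFP refolds already shielded. She can then offer 120 µM of the existing peptide overnight at 25°C, in the same phosphate with 0.5 M NaCl, beside a buffer-only control.

Anything from 1.0 to 1.25 M is reasonable, but at 1.5 M leftover fluorescence tends to hide the response. Obstruction is a likely explanation rather than a proven one. If the peptide-treated fibers outshine the controls after correction for diameter and blue Ubx fluorescence, the stock works.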